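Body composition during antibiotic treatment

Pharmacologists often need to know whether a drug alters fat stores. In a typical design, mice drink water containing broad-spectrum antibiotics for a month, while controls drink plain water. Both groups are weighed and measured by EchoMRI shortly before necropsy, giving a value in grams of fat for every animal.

Antibiotics can greatly enlarge the caecum. In germ-free mice, such enlargement appears to inflate scanned fat unpredictably. Correcting body weight leaves that error intact, and rescanning after caecum removal can raise control readings.

Use dissected fat as the primary outcome. One worker removes and weighs the caecum, and a second, blinded to treatment and caecal size, weighs interscapular brown, inguinal and visceral depots using fixed boundaries. Compare grams, adjusting for live lean mass.

The artefact is untested with antibiotics, so check whether treated mice scan fatter than controls with equal depot totals.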